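When is a different measurement worth more than another identical one?

A microscopic bead bearing two opposing kinds of motor may pull in just one direction for as long as it sits on its track, probably because only one patch of its surface makes contact. Recording more pulls reveals little, whereas lifting and replacing it can uncover the other motor.

Simulations of a circular peptide can repeatedly stick in one incorrect shape, since escape requires two backbone angles to flip together. Hotter runs or different parameters can free it. In both cases, we learn most by disturbing what the repeats had in common.

**Exercise**

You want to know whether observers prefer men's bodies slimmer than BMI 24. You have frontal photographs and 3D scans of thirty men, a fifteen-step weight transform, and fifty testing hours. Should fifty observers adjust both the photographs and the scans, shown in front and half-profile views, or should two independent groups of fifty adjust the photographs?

**Solution**

A second group amounts to more pulls or another identical simulation. Presentation stays put, as the bead's orientation and the simulation's settings did. Two groups might thus confirm a slimming preference that exists only in photographs.

Choose both formats. With young men's faces, the optimum scarcely moves between rater groups, but rises about 1.4 BMI units in two-view 3D, cancelling the preference for slimming from 22. No mechanism is known, so bodies need their own measurement. Randomize the blocks, average each observer's difference between formats, and test each format against 24 separately. Although peptide modellers can usefully pool protocols, pooling here could conceal the disagreement, so claim a preference across formats only if both show it.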